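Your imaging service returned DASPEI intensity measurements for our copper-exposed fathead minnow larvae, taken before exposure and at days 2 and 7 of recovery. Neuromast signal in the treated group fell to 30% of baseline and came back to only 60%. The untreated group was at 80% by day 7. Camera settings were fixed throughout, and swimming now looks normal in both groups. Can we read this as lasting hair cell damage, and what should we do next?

Not yet. The result fits incomplete recovery, but intensity alone can't establish lasting damage. Your controls also fell, so the treated group is at about 75% of the control level on day 7 (60 divided by 80), provided that gap holds across replicate tanks.

DASPEI brightness depends on dye uptake and mitochondrial activity as well as cell number, so you could have fewer hair cells or a full set that stains weakly. The control decline could reflect growth, staining variation, lamp drift or repeated handling, none of which fixed camera settings prevent. Normal swimming doesn't settle it, because vision can compensate for lateral line loss.

I would proceed in this order:

1. Reanalyse the existing images. Compare the same neuromasts, subtract local background and normalise to same-day controls, using the tank as the replicate. Count visible neuromasts separately, since averaging only detectable ones can hide losses.
2. Count hair cells, which is the deciding test. Fix about 10 larvae per group, drawn across tanks, in 4% paraformaldehyde and label with phalloidin and DAPI, or a hair cell antibody such as parvalbumin. Score three to five matched neuromasts per fish, blind to treatment. Fewer cells indicates loss that hasn't been replaced, while normal counts point to altered uptake or metabolism.
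3. Follow the rest to days 14 and 21. Hair cells in larval fish often regenerate within days, but stronger copper exposures can damage supporting cells and delay this. Stain both groups together in fresh dye with identical timing, and include previously unstained siblings to test for a handling effect. Record body length too, as stunted larvae may have smaller neuromasts.
4. If function matters, test orientation to flow in darkness under infrared light. A brief FM1-43 stain is a useful alternative for checking transduction channel activity.

A cell deficit persisting at two to three weeks would support lasting damage. For now, report partial recovery of DASPEI signal by day 7.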